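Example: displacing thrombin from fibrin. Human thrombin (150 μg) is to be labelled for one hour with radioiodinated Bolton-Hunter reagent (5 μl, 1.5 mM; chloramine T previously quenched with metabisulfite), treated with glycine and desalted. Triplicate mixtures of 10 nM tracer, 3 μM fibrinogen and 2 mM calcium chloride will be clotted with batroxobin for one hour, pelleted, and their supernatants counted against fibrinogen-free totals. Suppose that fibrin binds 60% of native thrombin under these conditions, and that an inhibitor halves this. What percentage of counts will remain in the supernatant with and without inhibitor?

The counts represent thrombin only if the label ends up on protein that still binds fibrin. About 4 nmol of thrombin meets 7.5 nmol of reagent, giving fewer than two labels per molecule even before hydrolysis takes its share. Hydrolysed reagent and its glycine adduct leave during desalting, while protein lost on the column merely lowers the yield.

Labelling could damage the fibrin-binding exosite, which contains lysines. However, the oxidant has already been quenched, and one or two acyl groups are spread among roughly twenty lysines. Raising the uninhibited supernatant from 40% to 55% would require a quarter of the counts to be unable to bind, which is unlikely with such light modification. A 5% nonbinding fraction would give only 43%.

During clotting, the tracer partitions between fibrin and liquid. Any cleavage of fibrinogen by the tracer simply adds to batroxobin's work. Liquid trapped in the pellet carries free tracer at the supernatant's concentration, so it causes no bias when equal aliquots of supernatant and total are counted.

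About 40% of the counts should therefore remain in the supernatant without inhibitor, and about 70% with it, as binding falls from 60% to 30%.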